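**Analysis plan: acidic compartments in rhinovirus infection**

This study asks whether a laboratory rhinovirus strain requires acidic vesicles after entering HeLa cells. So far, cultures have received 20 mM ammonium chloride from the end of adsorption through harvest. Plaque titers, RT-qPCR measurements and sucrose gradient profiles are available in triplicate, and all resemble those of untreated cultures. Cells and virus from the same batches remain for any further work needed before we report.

The effect of an acidification inhibitor can depend on when exposure begins, and longer exposure need not inhibit more. Yield can be normal with drug present throughout, yet fall steeply when the same dose is introduced during exponential growth. Our three assays share a schedule, so their agreement cannot exclude this. The behavior is known from a single system and remains unexplained, so we will test for it directly.

**Primary comparison.** A synchronized, single-cycle curve will locate the rise in RNA and titer. Separate cultures will then begin treatment immediately after adsorption, ahead of the rise, at its midpoint, at its end and on the plateau. Around the rise, starts will be less than a sixth of the cycle apart. Each will have a control with matching medium changes, and all will share one harvest time.

**Calculation.** We will plot log10(treated/control) against start time for titer and RNA, with −1 representing a tenfold reduction. Samples taken at addition will show whether material stopped accumulating or was lost.

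**Entry.** Virus will be bound in the cold and warmed briefly with drug, followed by washout, to determine whether delayed entry explains any temporary lag.

**Affected step.** At any sensitive time, we will assess empty and full capsids by gradient, maturation cleavage by gel and replication sites by double-stranded RNA staining. We will measure viral protein synthesis and run a replication inhibitor alongside before proposing an assembly defect.

**Attribution to pH.** The series will be repeated with bafilomycin. Vesicle pH will be measured within the window under continuous and acute exposure. Reacidification confined to continuous exposure will count as support for cellular compensation.

**Decision rule.** Greater inhibition after later addition will be reported as a drug-sensitive window. Acidification will be called dispensable only if no start time has an effect and neutralization is verified.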